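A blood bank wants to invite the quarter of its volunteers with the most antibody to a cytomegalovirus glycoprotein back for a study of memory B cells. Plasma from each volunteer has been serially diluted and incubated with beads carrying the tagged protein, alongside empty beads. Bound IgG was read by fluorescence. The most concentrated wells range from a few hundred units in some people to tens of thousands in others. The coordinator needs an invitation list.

Bound antibody generates fluorescence, which at reciprocal dilution d follows, after background subtraction,

S = Top / (1 + (d/EC50)^slope).

Divide S by 100: Top falls a hundredfold, while EC50 stays unchanged. Since plasma plateaus can differ by orders of magnitude, selecting on EC50 can invite weak responders. Integrating S over log d, however, keeps Top as a multiplier.

Therefore, overlay the unscaled curves. If their heights differ widely, calculate that area over one common dilution range and invite the highest quarter. Evidence across platforms is limited, so check the ranking against an independent quantitative assay.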